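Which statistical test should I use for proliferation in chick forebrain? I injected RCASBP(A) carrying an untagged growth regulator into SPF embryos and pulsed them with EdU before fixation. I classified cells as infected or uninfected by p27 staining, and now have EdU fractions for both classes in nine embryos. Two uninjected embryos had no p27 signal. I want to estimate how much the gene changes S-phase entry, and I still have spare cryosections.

A test on those counts could give the wrong effect size, because your infected class may include cells that never met the vector. SPF embryos frequently express p27 from endogenous proviruses, in patches that pass for RCAS clones. Including them could dilute a real effect or introduce a regional difference in proliferation. Expression varies between flockmates, so your two negatives do not protect the other nine, and p19 would label the same cells.

Reclassify first, using the subgroup A envelope, which the endogenous subgroup E loci lack. Put chicken anti-A serum on your spare paraformaldehyde-fixed sections overnight at 4°C, starting at 1:5000, then detect with fluorescent anti-chicken IgY alongside EdU. Evidence for this serum is slim, so titrate it on known infected and uninjected tissue and run a secondary-only control. Uninjected p27-positive tissue, if you find any, should stay dark. An A-specific gp85 in situ probe is the fallback.

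Then calculate EdU fractions for envelope-positive and envelope-negative cells in matched regions, and run a paired comparison with the embryo as the unit. Confirm transgene expression before attributing a difference to your gene.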